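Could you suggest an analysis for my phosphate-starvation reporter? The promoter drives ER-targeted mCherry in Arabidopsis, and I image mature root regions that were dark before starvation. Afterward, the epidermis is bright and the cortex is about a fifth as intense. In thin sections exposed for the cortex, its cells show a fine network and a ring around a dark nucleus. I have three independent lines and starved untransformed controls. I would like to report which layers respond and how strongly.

You can treat both layers as expressing and quantify them normally. Dim neighbors are doubtful when their signal fills the nucleus and cytoplasm, because an ER-targeted construct can yield free mCherry that travels through plasmodesmata. Your cortical cells instead show a network around a dark nucleus. That is ER-localized protein, which generally stays where it was made. The signal also appeared in mature tissue, so inheritance through division is not a concern.

Here is the plan.

1. Outline the epidermis and cortex separately at a consistent position along each root.
2. Measure mean intensity with identical, unsaturated settings across samples.
3. Subtract the background for the matching layer of your starved untransformed controls.
4. Average cells within each root, and use roots as replicates when comparing signal before and after starvation. Show each line separately.

Report strong reporter induction in the epidermis and weaker induction in the cortex, keeping the ratio approximate because signal falls with imaging depth. Include a cortical close-up in the figure. You do not need another reporter for this conclusion.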